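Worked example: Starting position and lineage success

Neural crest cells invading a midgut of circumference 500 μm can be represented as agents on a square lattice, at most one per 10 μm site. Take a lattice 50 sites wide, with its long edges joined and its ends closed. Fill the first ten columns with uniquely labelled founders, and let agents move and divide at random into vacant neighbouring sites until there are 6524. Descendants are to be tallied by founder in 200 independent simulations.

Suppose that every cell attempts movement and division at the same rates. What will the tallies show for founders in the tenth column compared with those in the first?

Let's start with the bookkeeping. We have 500 founders and finish with 6524 cells, so the average lineage contains about 13. Packed solid, they would occupy about 130 columns, and we need the lattice comfortably longer than that. Everyone attempts movement and division equally often, but an attempt succeeds only into a vacancy. At the start, column ten faces open space, while column one has a closed wall behind it and nine full columns ahead.

Suppose we predicted a front advantage and turned out wrong, with the code working properly. What could we have missed? The candidate is mixing: if movement were fast enough, the block would loosen and founders would exchange places before much division occurred. But vacancies must diffuse through nine columns to reach the back, which takes very roughly a hundred rounds of movement or more, and division consumes them on the way. Erasing the cells' order takes longer still, because they obstruct one another. We would need movement to outpace division enormously. More moderate motility shares the advantage among the front few columns while leaving the first far behind.

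Could chance hide the difference? It matters greatly for individual founders, because a lineage that gets ahead keeps finding space, while its neighbours become enclosed. But we have 50 founders per column in each of 200 runs, so the column averages will be clear.

We should therefore see far more descendants from the tenth column. First-column founders will mostly remain single cells or leave very small clones, while the tenth-column mean will be well above 13. Its distribution will be strongly skewed, with many modest lineages and a few reaching hundreds of cells or more, and the winners will change between runs. Access to space and luck produce this inequality among identical cells.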